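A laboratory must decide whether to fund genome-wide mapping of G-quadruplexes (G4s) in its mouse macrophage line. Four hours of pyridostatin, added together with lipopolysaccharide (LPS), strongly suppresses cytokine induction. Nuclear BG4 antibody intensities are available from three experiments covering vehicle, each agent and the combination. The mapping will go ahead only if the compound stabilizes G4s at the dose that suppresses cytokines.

Start from what the stain records, which is the G4s present at fixation. Call the mean nuclear signal in vehicle V. Pyridostatin multiplies it by a factor S, giving P = V × S.

With LPS present, write the drug's fold effect as S × I, where I describes the interaction. Dividing co-treatment by LPS alone therefore recovers S only if I equals one. Yet LPS given simultaneously or earlier can cancel the rise, making I roughly 1/S, even though co-treatment suppresses cytokines. That quotient would wrongly end the project.

To remove I, leave out LPS and calculate S = P/V from unstimulated cells, at the functional dose and exposure time. Do this separately for each experiment. If all three ratios clearly exceed one, the funding condition is met, and the mapping should include ligand-only and vehicle samples.

This does not prove that G4s cause the cytokine change. The interaction's mechanism is unsettled and its generality uncertain, so use your two LPS groups to check whether it occurs in your line.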